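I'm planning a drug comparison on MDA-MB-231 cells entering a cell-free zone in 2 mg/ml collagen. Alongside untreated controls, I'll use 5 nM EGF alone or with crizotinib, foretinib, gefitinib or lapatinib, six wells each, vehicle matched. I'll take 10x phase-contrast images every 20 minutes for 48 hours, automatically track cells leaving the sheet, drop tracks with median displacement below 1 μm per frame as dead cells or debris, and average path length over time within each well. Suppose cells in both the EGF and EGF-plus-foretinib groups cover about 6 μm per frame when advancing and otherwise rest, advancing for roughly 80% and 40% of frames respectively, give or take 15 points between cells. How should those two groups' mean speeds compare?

Path length divided by time reflects both how fast a cell moves and how often it moves. A median behaves differently. For a cell that either advances about 6 μm or rests, the median step is near 6 μm if it advances in more than half the frames, and near zero if it advances in fewer. As long as resting jitter stays below 1 μm, your filter effectively discards every cell that rests more than half the time.

Would that remove enough live cells to matter? With EGF alone, 80% is two standard deviations above the cut-off, taking your 15 points as the standard deviation of a roughly normal spread. Only about 2% of cells are lost, and the mean stays near 0.8 × 6 = 4.8 μm per frame, or about 14 μm per hour.

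With foretinib, the true mean is 0.4 × 6 = 2.4 μm per frame, or about 7 μm per hour. However, the typical cell now falls below the cut-off. Roughly three quarters of the live cells will be discarded as dead or debris, and the remaining quarter are the most active, advancing in about 59% of frames. Their mean will be roughly 3.5 μm per frame, or 10 to 11 μm per hour.

So foretinib really halves mean speed, but your analysis would show a reduction of only about a quarter. Six wells will not fix this, because every foretinib well has the same bias, and it could also distort the ranking of your drugs.

Replace the median filter with a criterion that tolerates pauses, such as excluding only objects that never move more than a cell diameter from their starting point, and check the rejected objects by morphology or an endpoint viability stain. Report the fraction excluded in each group, and give the fraction of time advancing and the speed while advancing alongside the overall mean. That should recover the twofold difference and show that it comes from more pausing.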